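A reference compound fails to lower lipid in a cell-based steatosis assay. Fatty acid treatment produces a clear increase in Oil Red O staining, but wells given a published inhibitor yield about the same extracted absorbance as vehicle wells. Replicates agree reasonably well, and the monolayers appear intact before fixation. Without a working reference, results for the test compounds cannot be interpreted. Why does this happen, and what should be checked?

Most often, the reference does not target the route by which the cells are gaining fat, or the fatty acid load overwhelms it. Added fatty acids are mostly esterified directly, so inhibitors of de novo lipogenesis, such as ACC or FASN inhibitors, may do little even when fully active.

The checks, in order, are as follows.

- Match the mechanism to the model. Combined DGAT1 and DGAT2 inhibition is a good control for fatty acid loading, for example PF-04620110 plus PF-06424439 at 5 to 10 µM each. Either alone can fail because the other enzyme compensates.
- Reduce the load and dose earlier. Try 100 to 200 µM oleate for 16 to 24 hours, with inhibitor present from an hour beforehand. Preventing storage is easier than clearing droplets.
- Check the readout. Oil Red O sticks to plastic, and extraction collects that background too. Filter fresh working stain, inspect for precipitate, subtract stained cell-free wells and confirm that absorbance near 510 nm is linear on dilution. Normalize to nuclear counts, since intact monolayers can differ in density.
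- Confirm drug exposure. BSA and serum bind many inhibitors, so a published dose may not transfer. Prepare fresh stock and run a dose response with matched BSA and DMSO.

One plate can separate these causes. Compare vehicle, the current reference and the DGAT pair at 0, 100, 200 and 400 µM fatty acid in triplicate, photographing the wells before extraction. If only the DGAT pair works, the original reference is unsuitable or inactive, and the pair can replace it. If the reference works only at low loads, the challenge was too strong. If droplets shrink but absorbance does not fall, the readout is responsible.

If nothing responds, measure triglyceride enzymatically or image BODIPY 493/503 per cell. Once a control gives a reproducible reduction, rerun the test compounds under those conditions, including any that appeared inactive.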